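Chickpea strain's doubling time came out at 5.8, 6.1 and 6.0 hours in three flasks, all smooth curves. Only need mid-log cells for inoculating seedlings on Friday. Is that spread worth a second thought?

No, that's good agreement. Your flasks average about 6.0 hours and all fall within 3% of that, which is ordinary variation from pipetting, aeration and OD readings. Use 6 hours for planning.

For Friday, I'd do the following:

1. Grow a starter so that it is still in exponential phase on Thursday, since a stationary one adds a lag that is harder to predict. Keep the medium, temperature, shaking and flask fill the same as for your curves.

2. Work backwards from the middle of the straight part of your log OD plot. Twenty-four hours gives four doublings, or a 16-fold increase, so for an OD600 of 0.5 at 10 on Friday, start at about 0.03 at 10 on Thursday.

3. Set up two more flasks at half and twice that density. They will reach the target about six hours either side, which covers you if growth lags or the seedlings take longer to prepare.

4. Harvest whichever is nearest mid-log at about 4,000 g for 10 minutes, and resuspend in sterile saline or nitrogen-free plant solution to limit nutrient carryover. About 1 mL per seedling at an OD600 of 0.05 to 0.1 is a usual dose. Give the controls the same liquid without cells.

If you want to report the dose, plate dilutions of the leftover suspension that day.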